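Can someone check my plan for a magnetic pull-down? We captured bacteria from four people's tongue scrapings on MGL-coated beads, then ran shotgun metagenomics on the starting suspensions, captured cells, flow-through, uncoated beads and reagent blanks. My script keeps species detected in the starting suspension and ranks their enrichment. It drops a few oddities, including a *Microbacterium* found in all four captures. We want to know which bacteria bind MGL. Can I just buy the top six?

Keep the ranking, but look at that *Microbacterium* before ordering. Beads concentrate binding cells just as a fluorescence sorter does, and shotgun sequencing has a detection limit too. A species can therefore be invisible in your suspension and obvious after capture. Even if it entered during handling, it may have stuck because it binds MGL.

Make a separate list of species undetected at the start but recurring in the captures. Give them no score, because any ratio would depend on an invented denominator. Demote those found at similar levels in the blanks, on uncoated beads or in flow-through matched for cell number. This matters because reagent DNA also recurs across people. An environmental reputation alone is no reason for rejection.

Buy or isolate the survivors along with your top scorers. Stain pure cultures with MGL and require inhibition by 100 mM GalNAc and by 10 mM EGTA, tested separately. There is too little evidence to predict your hit rate, and a negative result may reflect the strain or growth medium. A positive result establishes binding, while presence on the tongue needs something like targeted qPCR on the original scrapings.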